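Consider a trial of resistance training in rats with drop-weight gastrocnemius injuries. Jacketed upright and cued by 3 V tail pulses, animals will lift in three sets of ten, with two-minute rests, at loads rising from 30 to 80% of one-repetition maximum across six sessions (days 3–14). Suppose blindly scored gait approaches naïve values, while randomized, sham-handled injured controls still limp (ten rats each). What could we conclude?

In this kind of apparatus, the tail pulse prompts the rat to extend its hindlimbs against a weighted lever, much as in a squat or calf raise. The pulse supplies the cue, and the weight sets the effort.

Thirty brief lifts might seem too little to count as training, but short sets separated by rests are how resistance exercise normally works. The loads are scaled to maximum lifting capacity, and 80% is heavy work, while the light start suits a healing muscle. Too little loading would also tend to leave the groups alike. It could explain a negative trial, but here the groups have separated.

We could conclude that this progressive programme improves gait recovery after gastrocnemius contusion in rats. Both groups had the same time to heal, and randomization, sham handling and blind scoring make starting differences, handling and observer expectation unlikely explanations. The result should be reported as the difference between the injured groups with its confidence interval, using naïve values to show how nearly normal walking was restored.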